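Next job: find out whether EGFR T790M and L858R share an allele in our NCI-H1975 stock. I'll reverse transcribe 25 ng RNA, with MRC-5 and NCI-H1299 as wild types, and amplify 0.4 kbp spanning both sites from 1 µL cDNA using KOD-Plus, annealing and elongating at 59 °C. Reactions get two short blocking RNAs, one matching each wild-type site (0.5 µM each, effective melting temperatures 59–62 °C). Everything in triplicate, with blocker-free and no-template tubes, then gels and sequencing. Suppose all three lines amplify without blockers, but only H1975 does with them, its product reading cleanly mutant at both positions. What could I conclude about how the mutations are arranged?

The wild-type controls bind both blockers, so their failure to amplify does not show that either blocker works alone. That matters because, if the mutations were on separate alleles, each mutant cDNA would bind only one blocker and might leak through to give a band.

The sequence settles this. Leakage from both single-mutant alleles would give mixed mutant and wild-type peaks at both positions. Leakage from just one would give a mutant base at one position and a wild-type base at the other. Neither would read cleanly mutant at both, which requires most product molecules to carry both changes. Incomplete blocking could therefore mislead me on the gel, but it cannot explain this trace.

The blocker-free tubes show that all three cDNAs are amplifiable, and the loss of the MRC-5 and H1299 bands shows that the blockers suppress wild-type template. With blank no-template tubes and agreeing triplicates, I would conclude that T790M and L858R are in cis, on the same expressed EGFR allele, in our H1975 stock.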